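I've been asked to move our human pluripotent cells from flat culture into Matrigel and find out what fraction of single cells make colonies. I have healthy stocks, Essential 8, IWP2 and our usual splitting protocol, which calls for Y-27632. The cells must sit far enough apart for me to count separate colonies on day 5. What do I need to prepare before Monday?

My instinct is to copy the splitting medium, but Y-27632 alone leaves many isolated cells dying in gel, and I'd blame the line. Essential 8 lacks albumin, so I need to supply it. I'll seed with 1% serum albumin (100 mg per 10 mL) and 10 µM Y-27632 together, alongside 2 µM IWP2, and remove the albumin a day later. That should protect them about as well as 10% CloneR.

Not every lab sees this gain, so I'll set up three dishes each of inhibitor only, albumin only, the pair, and CloneR.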